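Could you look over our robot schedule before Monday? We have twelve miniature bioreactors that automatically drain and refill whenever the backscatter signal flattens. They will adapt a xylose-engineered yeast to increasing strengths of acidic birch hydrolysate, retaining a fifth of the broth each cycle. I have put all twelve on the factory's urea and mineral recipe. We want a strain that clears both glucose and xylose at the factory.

Put most reactors, perhaps eight, on 10 g/L yeast extract. Xylose is consumed after glucose and acetate, and on urea the signal may flatten before that stage. Your robot would then keep selecting hardy cells that never have to use xylose.

Retain much less broth, restarting at OD600 0.1 or below, since dense inocula survive without adapting. Assay the drained liquid for xylose.

Finally, screen isolates from all twelve in concentrated factory medium for residual xylose and biomass. Some extract-evolved isolates should finish there too. The evidence is limited, so keep your four urea reactors for comparison.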